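A mouse physiologist would naturally assume that blood is safe on ice. Yet within a couple of hours it can lose most of its plasma arginine, probably because an enzyme keeps turning it into ornithine. A chilled sample can go on changing, so that one form reads low and its successor high.

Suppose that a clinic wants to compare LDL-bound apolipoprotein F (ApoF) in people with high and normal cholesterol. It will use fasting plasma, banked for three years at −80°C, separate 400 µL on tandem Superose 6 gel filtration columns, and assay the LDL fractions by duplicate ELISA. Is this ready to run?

Here too, one form of a molecule is measured after a wait, and loosely bound partners can separate even when frozen. LDL-bound ApoF dwindles like the arginine, while released ApoF accumulates like the ornithine. Both groups would read near zero, concealing any difference.

The physiologist can work faster, whereas the clinic cannot undo three years. Fortunately, the ApoF that leaves LDL remains measurable as a new peak at about 96 kDa, and the other pool, a 470 kDa complex associated with HDL, appears stable.

The plan therefore needs amending. Match storage times between groups, and assay every fraction from before LDL until past albumin. Leave out the 470 kDa peak, and report the LDL peak plus the 96 kDa peak as reconstructed LDL-bound ApoF.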